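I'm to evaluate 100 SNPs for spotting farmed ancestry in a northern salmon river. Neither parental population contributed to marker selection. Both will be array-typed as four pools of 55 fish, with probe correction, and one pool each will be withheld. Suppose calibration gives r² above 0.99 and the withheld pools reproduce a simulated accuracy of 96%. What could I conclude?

Marker selection bias comes to mind first, but these populations didn't influence the choice.

Still, my confirmation would be produced exactly as my estimate was, and two tests with one weakness can agree in error. In engineered mice, both blotting and sequencing can suggest clean gene replacement because the other chromosome hides a leftover normal copy from each.

My withheld pools would therefore establish only repeatability. Pooling can inflate Fst even at that r², possibly through missed rare alleles, so I could be overselling the panel.

I'll have some non-calibration fish typed both ways and compare Fst against one reference population. Then I'll pull zeros and ones inward by 0.025 and redraw each frequency f from Beta(200f, 200(1 − f)), taking the first draw nearer the other population. Once panel Fst is down by at least the measured inflation, I'll simulate the accuracy to report.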